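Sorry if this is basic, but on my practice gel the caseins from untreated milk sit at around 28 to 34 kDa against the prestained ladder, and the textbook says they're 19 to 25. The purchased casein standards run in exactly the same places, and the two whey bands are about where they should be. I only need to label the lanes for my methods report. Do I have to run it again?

No, you don't need to run it again. Caseins normally run at around 28 to 34 kDa on SDS-PAGE, because these acidic, phosphorylated, proline-rich proteins bind SDS and migrate differently from typical marker proteins. Matching your purchased standards is better evidence of identity than the ladder.

Label the bands from the standards and add a line to the legend, such as: "Caseins were identified by comparison with standards and, as is typical, migrated at higher apparent masses than their true 19 to 25 kDa."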